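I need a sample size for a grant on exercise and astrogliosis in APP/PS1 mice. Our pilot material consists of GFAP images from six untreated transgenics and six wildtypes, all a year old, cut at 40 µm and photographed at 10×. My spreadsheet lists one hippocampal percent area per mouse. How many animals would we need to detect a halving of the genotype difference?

Settle the endpoint before calculating power. GFAP loss between plaques can offset the gain around them, shrinking your genotype difference or even putting transgenics below wildtypes. Halving that difference might say little about gliosis.

Return to the calibrated pilot masks, made with a single threshold, and run Analyze Particles to keep objects of at least 1400 µm², without restricting circularity, splitting objects or filling holes. Adjust this provisional size until clusters survive and most lone astrocytes disappear, then lock it.

For each mouse, divide summed stained area by summed outline area and multiply by 100, both before filtering (total coverage) and afterward (clustered coverage). Tabulate both for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, since their directions may disagree.

For focal gliosis, prespecify clustered coverage in one region. At 80% power and two-sided 5% significance, you need roughly 16 × (SD / target difference)² mice per group, before allowing for litter.

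The reversal is not a consistent finding between laboratories, so inspect your overlays and try neighboring cutoffs before committing.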